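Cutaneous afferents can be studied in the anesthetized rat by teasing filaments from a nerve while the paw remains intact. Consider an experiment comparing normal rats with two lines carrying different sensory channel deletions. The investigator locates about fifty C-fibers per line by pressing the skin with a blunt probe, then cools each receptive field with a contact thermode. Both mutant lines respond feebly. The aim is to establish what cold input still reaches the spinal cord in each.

This aim requires two samples, because a small population of vigorous fibers may carry much of the surviving signal. When n units include no member of a class, the approximate upper 95% limit on its frequency is 3/n. Fifty units thus leave room for an unseen class of 6%, even one that responds readily to pressure. Lines that differ in such a class can appear identical.

The probe sample, with every unit cooled, remains the sole source for the percentage of responders. The second sample is gathered with ice in every line.

1. Maintain the skin surface at 33–35°C for both searches, with enough warming for prompt recovery. Cooler skin can conceal the fibers that activate earliest.
2. Prepare filaments with C-fiber activity and one to five mechanical fields, and adjust amplification on these until small spikes are clear.
3. Sweep a 1 cm³ piece of ice slowly just over the paw, avoiding contact and drips. Mark sites where brisk discharge begins at once and subsides on removal.
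4. Verify that the site yields one unit. After rewarming, drive the thermode to about 7°C over 60 seconds.
5. Apply von Frey hairs to distinguish mechanosensitive fibers from pure thermoreceptors.
6. Record every filament, whether negative, single-unit or multi-unit. Incidence is the number positive over the number tested. Allow at least 100 per line.

Characterize units by total spikes, peak frequency, threshold and static fraction, the share of spikes fired during the near-plateau part of the measured temperature trace. Display the two samples separately at first, since ice selects for vigorous firing. Ordinary conduction velocities and mechanical thresholds offer no assurance of complete sampling, because a missed class can share both.

Depletion of a class can be claimed only after similar search effort in each line. Even then it rests on few fibers, and channel dependence should be checked with an antagonist.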